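Can a model match the data and still measure the wrong thing? Consider plastic particles soaking up a pollutant, first in a gulp and then slowly. A curve with no allowance for the gulp can follow the points respectably, but only by exaggerating the speed of the slow phase.

Or consider people choosing among slot machines. They tend to return to machines played several turns ago, which are also relatively familiar. A model that remembers only the last turn mistakes this habit for wariness of the unknown. Each time, something unmodelled is reported under another name.

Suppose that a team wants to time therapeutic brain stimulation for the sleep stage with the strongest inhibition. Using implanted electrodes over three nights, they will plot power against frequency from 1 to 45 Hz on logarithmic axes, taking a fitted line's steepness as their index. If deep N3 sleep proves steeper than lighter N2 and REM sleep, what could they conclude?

They too have settled on a shape beforehand, so departures from it will be booked to its adjustable parts. These spectra typically run fairly flat, then fall away at a "knee". The flat stretch is their gulp or habit. In N3 it ends sooner, tilting the whole line more steeply, so they could choose a stimulation time on a false premise.

The result alone would not establish stronger inhibition. Early evidence indicates that the falloff beyond the knee, the exponent χ, is nearly identical in all three stages, while the knee moves. The team should fit log10 P = b − log10(k + f^χ), check that it earns its extra parameter in each stage, and compare stages primarily by knee frequency, k^(1/χ).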